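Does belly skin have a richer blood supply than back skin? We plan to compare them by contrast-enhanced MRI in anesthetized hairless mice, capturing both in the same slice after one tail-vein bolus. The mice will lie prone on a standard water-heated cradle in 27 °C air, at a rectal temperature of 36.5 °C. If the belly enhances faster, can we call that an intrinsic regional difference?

Best answer: Injection variability is the usual objection, but both regions share one bolus. The harder problem is that one of your two sites is where heat enters the body, and the other is where it leaves. An object warmed through a limited contact can have a steady interior and very unequal surfaces, because a steep gradient is needed to drive enough heat through that contact.

Your belly sample sits on the heater, and local heating dilates skin vessels. I would therefore expect a bias towards faster ventral enhancement, of unknown size, which you could mistake for anatomy.

A normal rectal reading on a conventional cradle is compatible with 44–47 °C underneath and about 35 °C on the back. The underside is then hot enough to excite nociceptors. Calibrate fiber-optic probes in the magnet and measure over the pipes, at mid-trunk and on the back, keeping the readings separate. For your comparison, put the mouse on a grid in an enclosure with air near 36 °C. Inject only when rectal, dorsal and ventral readings are all within about 0.5 °C of target.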